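At a glance, bacteria growing on transferrin without their transferrin receptor seem to prove that it contributes nothing to iron uptake. In fact, on plates with barely enough iron chelator, the protein probably sheds iron that a different transporter picks up. Stricter plates stop the mutant.

My other reading concerned a motif whose deletion keeps a protein out of the nucleus and away from its partner. An added import signal restores both, hiding the motif's own role in association, possibly by imitating it. Each experiment seems to leave an understudy available.

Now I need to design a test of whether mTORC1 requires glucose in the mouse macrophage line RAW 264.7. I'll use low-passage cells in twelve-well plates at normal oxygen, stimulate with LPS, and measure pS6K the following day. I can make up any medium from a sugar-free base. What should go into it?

I too will judge a missing input by a distant output, and anything that takes over its work will make it look minor. Glycolysis is my receptor or motif, and respiration my other transporter. Galactose, the customary replacement, would resemble the added signal, a well-meant fix that restores too much. Activated dendritic cells given it lose HIF1α, yet respire enough to keep the energy sensor AMPK silent and mTORC1 active. I can only suspect that false negative in my line.

Because swapping sugars needn't create a shortage, my test media will contain just less glucose: 10, 2, 0.5 and 0 mM, with dialysed serum. I'll apply them 8 hours after LPS and harvest 20 hours later, checking survival and including 20 nM rapamycin. If mTORC1 responds as it does in dendritic cells, pS6K should drop while AMPK's target, pACC, rises.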